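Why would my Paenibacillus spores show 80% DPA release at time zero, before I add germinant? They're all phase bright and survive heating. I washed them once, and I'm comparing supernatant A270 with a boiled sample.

Your time zero reading is most likely background absorbance. Spores that had lost 80% of their DPA should look dimmer and be much less heat resistant, and one wash leaves plenty that absorbs at 270 nm.

1. Carryover of medium, lysed mother cells and free DPA is the likeliest cause. Wash five to ten times in cold water, until the supernatant A270 is low and steady, and once more just before the assay. If debris persists, spin 20% Histodenz containing the spores over a 50% cushion.
2. Spores left in the supernatant could be scattering light. Spin again or use a 0.2 µm filter.
3. Incomplete extraction would make your total too low. Compare your boiled sample with one autoclaved for 20 minutes.

To tell these apart, scan the time zero supernatant from 240 to 340 nm. A smooth hump at 260 to 280 suggests carryover, while absorbance at 340 that disappears on filtering indicates scatter. If fresh washing makes the signal collapse, you have your answer.

Next time, subtract time zero from both the sample and the boiled total, measuring it for every prep because background varies. Include a germinant-only blank, since inosine and aromatic amino acids absorb here. Check the unboiled and boiled supernatants by terbium fluorescence (about 275 nm excitation, 545 nm emission) in a phosphate-free buffer, since A270 alone can't separate free DPA from other material. If background remains high or the assays disagree, switch to terbium.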